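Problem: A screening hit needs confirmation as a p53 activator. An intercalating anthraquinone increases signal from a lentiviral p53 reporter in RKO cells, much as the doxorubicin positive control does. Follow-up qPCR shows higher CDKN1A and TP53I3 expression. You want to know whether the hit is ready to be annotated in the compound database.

Possible cause: Nucleosome disruption can drive integrated reporters independently of p53. Doxorubicin itself can do this, and at least one intercalator also induces endogenous targets that way, so qPCR cannot confirm the mechanism.

Action: Assay the reporter and transcripts in an isogenic wild-type and p53-knockout pair. Replace doxorubicin with bleomycin, a DNA-damaging control that leaves histones in place and should fail in the knockout. Annotate the hit as p53-dependent only if its response also vanishes there.

Limitation: Published experience is uneven, so verify the behavior in your own line.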